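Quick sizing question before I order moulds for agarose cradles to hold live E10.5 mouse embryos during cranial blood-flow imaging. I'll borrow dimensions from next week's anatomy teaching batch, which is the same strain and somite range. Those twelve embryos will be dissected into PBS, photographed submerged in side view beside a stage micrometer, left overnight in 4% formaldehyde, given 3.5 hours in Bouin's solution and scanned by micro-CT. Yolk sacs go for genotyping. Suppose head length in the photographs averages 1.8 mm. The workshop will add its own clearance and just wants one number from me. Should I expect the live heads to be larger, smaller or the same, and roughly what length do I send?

Formaldehyde followed by Bouin's can shrink a soft embryo appreciably (though labs' results on this are mixed), so a length taken from the micro-CT would probably understate the living head. My 1.8 mm comes from the photographs, though, and those are taken in PBS before either fixative touches the tissue. Nothing that happens overnight can alter that measurement, and correcting for shrinkage would just give me a loose cradle.

Could a fresh head read 1.8 mm while really being another size in life? PBS is close to isotonic, so I don't expect meaningful swelling or contraction over an ordinary dissection. Losing circulation might slacken the vessels, but head length at this stage is set mostly by the neural tube and its fluid-filled vesicles. Because the embryos are submerged, they won't dry out or flatten under surface tension.

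The optics could also mislead me, but the micrometer is beside the embryo in the same image, and any small difference in focal height should matter little at the precision of an agarose mould. A side view shows the length I need. Even a ten-degree tilt would shorten it by only about 1.5%, or under 0.03 mm.

That leaves whether these twelve represent the embryos I'll image. Heads grow quickly around E10.5, so matching by nominal age alone would be weak, but I have the same strain and somite range. Twelve is enough for a useful mean, and the compliance of agarose, together with the workshop's clearance, should accommodate ordinary variation. Sending the yolk sacs for genotyping takes nothing away from the head.

I expect the live heads to be essentially the same size as those in the photographs, and I'm confident of that at the precision a cradle needs. I'll send the workshop 1.8 mm.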